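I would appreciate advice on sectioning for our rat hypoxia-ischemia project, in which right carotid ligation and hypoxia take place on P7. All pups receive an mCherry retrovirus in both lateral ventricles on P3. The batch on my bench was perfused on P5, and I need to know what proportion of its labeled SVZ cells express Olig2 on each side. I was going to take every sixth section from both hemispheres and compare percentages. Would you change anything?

Your plan is fine for this batch. Unequal yield becomes a concern when retrovirus is injected shortly after the insult, because many of the dividing progenitors it would infect have died. Percentages on that side then describe a smaller total. Your pups were injected on P3 and fixed on P5, before any surgery, so both hemispheres were healthy throughout and should label similarly.

1. Choose a random starting section and take every sixth one through the same extent of the SVZ on both sides.
2. Stain the sections together and image them with the same settings.
3. Check that the injections reached the ventricles, using exclusion criteria set beforehand.
4. With the side concealed, count mCherry cells and score each for nuclear Olig2.
5. Calculate the Olig2 percentage per hemisphere and make a paired comparison, treating each pup as one replicate.

There is no reason to cut extra tissue from the right or to adjust its percentages. You can read them directly as the makeup of the labeled population before injury.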